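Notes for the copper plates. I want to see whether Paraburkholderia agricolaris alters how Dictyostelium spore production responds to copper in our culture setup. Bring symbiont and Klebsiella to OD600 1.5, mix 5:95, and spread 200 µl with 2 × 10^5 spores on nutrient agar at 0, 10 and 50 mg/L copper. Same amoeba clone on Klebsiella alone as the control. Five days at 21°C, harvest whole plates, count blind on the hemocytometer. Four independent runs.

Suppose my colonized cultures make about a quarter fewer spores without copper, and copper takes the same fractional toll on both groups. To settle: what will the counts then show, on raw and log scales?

Copper reaches the food bacteria as well as the amoebae. However, 10 and 50 mg/L are only about 0.16 and 0.8 mM, and the medium's peptides bind much of that, so a Klebsiella lawn should still grow. Any modest thinning belongs to the response of this culture setup. Counts would have to approach the counting limit to obscure the pattern, which is unlikely.

The symbiont suspension also displaces 5% of the starting Klebsiella. That is less than a tenth of a doubling for a lawn that grows through many generations, and it is the same at every dose, so it cannot plausibly create a copper interaction.

Colonized counts should therefore be about 75% of control counts at each concentration. For illustration, if controls give 100, 80 and 40 units, colonized cultures will give 75, 60 and 30. On the raw scale, the lines converge as the gap shrinks from 25 to 20 to 10. On the log scale, they are parallel, separated by about 0.125 in log10 units or 0.29 in natural logs. Analysing log counts with run as a block should show a symbiont effect, whatever toll copper takes, and no interaction beyond noise. The narrowing raw gap would not indicate protection by the symbiont.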